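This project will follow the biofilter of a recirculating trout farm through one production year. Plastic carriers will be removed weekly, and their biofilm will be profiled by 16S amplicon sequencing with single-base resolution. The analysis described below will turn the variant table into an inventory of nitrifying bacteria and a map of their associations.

Ratio behavior will not determine the inventory. Nitrite oxidizers depend on ammonia oxidizers and may follow them within sampling noise, whereas copies sharing a chromosome may shift as strains replace one another. After shortlisting correlated pairs, we will assign taxonomy and look for both sequences in whole genomes of the relevant groups. Pooling requires tight covariation plus exact hits at distinct loci of one genome. Pairs belonging clearly to different taxa remain two entries, however steady. Because biofilter genomes are incompletely sampled, pooling will be provisional, and undecided close pairs will receive alternative totals.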